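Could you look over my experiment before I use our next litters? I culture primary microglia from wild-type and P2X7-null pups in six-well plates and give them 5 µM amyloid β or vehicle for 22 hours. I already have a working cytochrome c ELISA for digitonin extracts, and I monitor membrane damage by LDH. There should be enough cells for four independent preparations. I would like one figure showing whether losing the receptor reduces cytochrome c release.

Build the figure around loss from the mitochondria. Wild-type microglia may pack much more of their released cytochrome c into microvesicles, so your cytosolic ELISA could hide protection in the knockout or even suggest harm. Support for this is still thin, and the plan lets you check it.

1. Collect all media, however low the LDH, because vesicles leave intact cells. Spin at 800 × g for 10 minutes at 4°C and add those cells to your harvest.
2. Pellet vesicles at 10,000 × g for about 30 minutes. Lyse them and add 1 µg of carbonic anhydrase as a loading standard.
3. Optimize digitonin for each genotype, then blot known cell equivalents of mitochondria, cytosol and vesicles. Probe the vesicles for mitochondrial contamination as well.
4. Normalize mitochondrial cytochrome c to VDAC, provided VDAC holds steady, and call this m. Within each genotype, compute L = 100 × (1 − m_amyloid/m_vehicle).
5. Plot wild-type L minus knockout L with its confidence interval across preparations, beside the cytosolic and vesicular signals.

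If those signals do not account for the loss, test the remaining medium and label the plot as net depletion.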